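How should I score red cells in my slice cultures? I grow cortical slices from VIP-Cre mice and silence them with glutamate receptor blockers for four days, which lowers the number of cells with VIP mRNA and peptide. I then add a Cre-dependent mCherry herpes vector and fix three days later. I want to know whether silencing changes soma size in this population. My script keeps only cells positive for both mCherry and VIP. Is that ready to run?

Remove the VIP filter first. A neuron that recently lost detectable VIP may still hold enough Cre to switch on your vector. Your script would discard it as leak, leaving you measuring the cells that responded least.

To find out whether this applies, fix silenced and untreated sister slices on the day you normally add virus. Stain for Cre protein with VIP peptide, and separately with VIP mRNA. Work out what share of Cre-positive cells lack VIP, grouping slices by donor animal. Untreated slices give your baseline. A larger share after silencing, with no fall in total Cre-positive cells, indicates that the virus can reach the affected neurons without any reporter allele.

Keep your fast vector, measure every red cell, and record VIP status as a category. Use Cre-negative slices to measure actual leak, and check apoptosis and neuron totals for cell death.

Do run the Cre stain, because the evidence for retention is limited and comes from intact mouse pups. If Cre is gone by day four, add the virus sooner.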